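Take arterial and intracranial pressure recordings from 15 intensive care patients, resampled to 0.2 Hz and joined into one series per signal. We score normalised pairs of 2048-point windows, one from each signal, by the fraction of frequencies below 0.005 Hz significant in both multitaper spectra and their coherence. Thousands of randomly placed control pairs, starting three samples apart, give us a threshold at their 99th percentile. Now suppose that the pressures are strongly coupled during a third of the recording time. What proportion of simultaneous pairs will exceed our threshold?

I need the controls to lose the coupling while keeping everything else, so I'll check what the shift does. Three samples at 0.2 Hz is 15 seconds, against a window of about 2.8 hours. Each shifted window keeps 2,045 of its 2,048 points, and the oscillations being scored have periods longer than 200 seconds. The spectra are therefore virtually unchanged. The delay rotates the phase, but coherence magnitude hardly responds to that.

I might worry about pressures resembling themselves hours later, but these controls never get that far apart. Random placement simply samples the same recording, so about a third of the controls land in coupled periods and retain the full coupling. Their 99th percentile is then near the top of the truly coupled scores.

I expect about 1% of simultaneous pairs to exceed the threshold, perhaps slightly fewer with tied scores, instead of a third. That would happen however common the coupling was. I would rebuild the controls using windows from the same patient separated by well over a window length, ideally many hours, and exclude windows crossing the joins between patients. Checking that the threshold levels off as the offset grows would show that the coupling has been removed.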